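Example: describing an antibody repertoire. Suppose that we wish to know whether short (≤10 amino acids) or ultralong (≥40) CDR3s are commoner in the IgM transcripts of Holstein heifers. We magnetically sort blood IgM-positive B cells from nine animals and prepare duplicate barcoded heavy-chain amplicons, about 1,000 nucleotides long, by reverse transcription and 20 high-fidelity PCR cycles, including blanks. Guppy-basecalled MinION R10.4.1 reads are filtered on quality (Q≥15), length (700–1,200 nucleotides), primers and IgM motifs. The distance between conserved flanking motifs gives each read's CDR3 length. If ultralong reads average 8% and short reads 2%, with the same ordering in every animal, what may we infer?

The obvious inference is that ultralong CDR3s are about four times as common as short ones in these IgM transcripts.

Nanopore reads do contain insertions and deletions, however, and we are measuring a length, so could errors have put reads in the wrong class? At Q≥15 the average error rate is at worst about 3%, and only part of that is indels, some of which cancel. We should therefore expect a shift of roughly a nucleotide or less in a short CDR3, and a few in an ultralong one. The classes are 90 nucleotides apart, so neither can be mistaken for the other. Reads close to a cutoff may slip across it, but bovine ultralong CDR3s mostly lie well above 40 residues, and modest exchange around 10 residues could not plausibly turn 8% into 2%. Because we measure the distance between motifs, a frameshift also costs us only the bases gained or lost.

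The first reading holds. Ultralong CDR3s are commoner than short ones in the blood IgM transcripts of these heifers, by roughly fourfold, with all nine animals agreeing on the order.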